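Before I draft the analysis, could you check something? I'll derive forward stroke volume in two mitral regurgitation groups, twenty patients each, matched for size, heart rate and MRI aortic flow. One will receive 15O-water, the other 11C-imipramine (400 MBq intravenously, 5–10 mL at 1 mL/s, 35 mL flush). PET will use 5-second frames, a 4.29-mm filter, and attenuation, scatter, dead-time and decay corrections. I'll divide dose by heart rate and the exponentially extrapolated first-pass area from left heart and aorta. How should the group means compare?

The imipramine group should come out falsely higher, probably severalfold. Could tracer physics matter? Half-life is handled by decay correction, and positron range differs by only a millimetre or two, which is small beside these blood pools. Uptake is the real issue, because your formula assumes the whole dose reaches the left heart on first pass. Water crosses the lungs with little delay, but imipramine is a lipophilic amine that they largely retain and release slowly. If roughly three quarters stays behind, the area falls to a quarter and calculated stroke volume quadruples. Exponential extrapolation won't recover that. I'd use water in both groups, or take curves from the right ventricle and pulmonary artery.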